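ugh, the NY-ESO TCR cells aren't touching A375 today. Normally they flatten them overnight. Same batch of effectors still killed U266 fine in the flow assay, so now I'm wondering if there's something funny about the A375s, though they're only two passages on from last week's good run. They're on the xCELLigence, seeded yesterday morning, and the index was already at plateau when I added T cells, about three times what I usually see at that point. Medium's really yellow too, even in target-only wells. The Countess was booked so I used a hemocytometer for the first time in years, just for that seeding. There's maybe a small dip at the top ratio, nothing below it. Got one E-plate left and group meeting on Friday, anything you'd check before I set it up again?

You probably overseeded. Triple the index, an early plateau and yellow target-only wells all fit, leaving your T cells outnumbered in spent, acidic medium. The U266 killing says the effectors are fine.

Check the hemocytometer arithmetic. Overseeding means you underestimated the stock, so look for a forgotten twofold trypan correction or dividing by too many squares. Count one suspension both ways to confirm.

Reseed your usual number from a subconfluent flask using the Countess, and add T cells in fresh medium while the index is still climbing through its usual value. Include peptide-pulsed A375s: if only those die, suspect antigen loss and thaw an earlier vial.

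Seed an ordinary 96-well plate alongside, so you can check confluence and have a flow readout as backup for Friday.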